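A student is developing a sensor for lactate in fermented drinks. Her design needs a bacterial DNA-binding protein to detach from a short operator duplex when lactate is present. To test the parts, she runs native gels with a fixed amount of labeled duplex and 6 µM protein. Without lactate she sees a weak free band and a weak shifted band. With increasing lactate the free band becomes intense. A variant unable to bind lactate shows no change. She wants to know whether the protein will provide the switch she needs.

**Question 1. Why do the dose response and the variant fail to establish detachment?**

DNA absent from the free band may be in soluble complexes or in insoluble clumps. If lactate binding stops the protein from clumping with DNA, the free band grows even though the grip on the operator barely changes. Counting all absent DNA as specifically bound could thus create the whole apparent switch. Both mechanisms start with lactate binding, so the variant loses both. Little is known about how common the clumping explanation is, and she must test it directly.

**Question 2. How can she trace the source of the extra free DNA?**

She should first titrate protein against the operator and an unrelated duplex of similar size. Disappearance of both without distinct bands is a warning.

The key measurement uses a full image, wells included, with equal DNA in each reaction. She divides free signal F, discrete complex C, well signal W and smear by the total from a lane without protein. The unrecovered share is 1 − F − C − W − smear. Dividing by each lane's own sum would erase that share. A rise in F matched by a drop in C fits detachment. A rise with constant C, fed by well or unrecovered material, suggests solubilization.

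She should also compare protein alone and with DNA, with and without lactate, for both versions. Cloudiness, a pellet, or a drop in solution signal after centrifugation reveals insoluble material.

**Question 3. What would justify building the sensor around detachment?**

She needs an affinity change in samples cleared by centrifugation. Using thermophoresis, for example, she should record replicate full titrations without lactate, with saturating lactate and with a verified nonbinding analogue. If clearing removes much material, the assumed concentrations no longer hold, so she must use less protein or alter salt or detergent. She then computes Kd(lactate)/Kd(no lactate). Only an increase clearly larger than both her uncertainty and the analogue's effect supports the design.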